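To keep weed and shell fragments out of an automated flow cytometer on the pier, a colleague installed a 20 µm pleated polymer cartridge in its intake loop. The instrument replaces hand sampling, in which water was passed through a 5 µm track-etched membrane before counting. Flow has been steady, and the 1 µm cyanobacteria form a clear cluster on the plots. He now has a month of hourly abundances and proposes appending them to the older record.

Measure how many cells survive the intake before joining the records. Split a well-mixed suspension and run replicates through the loop at its operating flow, alternating the cartridge with the old membrane. Use one cytometer for all counts. For each run, divide output concentration times output volume by input concentration times input volume. Then express the cartridge result as a fraction of the membrane result, which should be nearly one.

His choice looks safe because the rating is twenty times the cell width. However, a membrane has distinct holes, while a pleated cartridge is a folded mat of fibres that can snag tiny cells. Counts could be about a third too low despite steady flow and tidy plots, creating a false decline.

I recommend trying 35 µm pleated polypropylene, and something coarser if that still falls short. This grade has only narrow supporting evidence, so repeat the check with pier water over a full service interval. Confirm that the instrument tolerates the larger particles, gate out unwanted plankton, and flag the existing month as possibly undercounted.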